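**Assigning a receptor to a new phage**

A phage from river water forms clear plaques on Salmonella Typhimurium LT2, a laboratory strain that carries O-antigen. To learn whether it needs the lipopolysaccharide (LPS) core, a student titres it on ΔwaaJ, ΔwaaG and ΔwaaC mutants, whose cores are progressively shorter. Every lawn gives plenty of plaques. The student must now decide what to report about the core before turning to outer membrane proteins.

These plaques cannot exclude a core requirement. Each truncation also removes O-antigen, which may uncover a protein receptor that the phage cannot reach in wild type. Add ΔwaaB, which loses the branch galactose but keeps O-antigen, and confirm its ladder on a silver-stained gel. Measure plating and adsorption on every strain, including those that plaque, since plaques can conceal weak attachment. The adsorbed fraction is 1 − (supernatant titre / cell-free control titre). Resistance in ΔwaaB, reversed by complementation, shows that normal infection needs this galactose. Continued sensitivity clears that sugar alone.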